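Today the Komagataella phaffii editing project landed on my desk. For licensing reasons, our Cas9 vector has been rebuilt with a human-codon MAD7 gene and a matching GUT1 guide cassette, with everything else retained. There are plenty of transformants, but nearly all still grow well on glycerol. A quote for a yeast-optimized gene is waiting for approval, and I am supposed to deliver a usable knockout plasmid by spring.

Before approving anything, I need to look at what was retained. The map shows a C-terminal SV40 nuclear localization signal. That is enough for Cas9, but it can leave MAD7 editing only a few percent of colonies. Substituting the signal from this yeast's Set7 protein can raise that roughly tenfold, so a single Set7 signal just before the stop codon is my first build.

Would recoding help too? I can't count on it. A host-optimized gene can give scarce transformants and no edits. Toxicity from excess nuclear enzyme is only a guess, but I won't assume that more expression is better.

Even human-codon versions differ severalfold, and the better signal can depend on the gene. I'll therefore make SV40 and Set7 versions of three coding sequences, all with one promoter and guide. For each, I'll log transformant yield and patch 60 random colonies onto glycerol. A second guide will guard against a dud.

Set7's lead isn't established across loci, so I'll try my winner elsewhere and sequence for frameshifts.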